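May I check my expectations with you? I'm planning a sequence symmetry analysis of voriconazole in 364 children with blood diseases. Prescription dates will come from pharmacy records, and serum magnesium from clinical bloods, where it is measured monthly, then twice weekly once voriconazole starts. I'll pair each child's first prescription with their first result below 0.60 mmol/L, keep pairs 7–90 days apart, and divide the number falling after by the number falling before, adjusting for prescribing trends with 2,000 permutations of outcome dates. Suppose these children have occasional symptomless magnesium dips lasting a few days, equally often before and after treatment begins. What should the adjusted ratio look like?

I'd expect an adjusted ratio well above 1, probably severalfold, even though the drug does nothing to magnesium in your scenario.

Equal numbers of dips would give a ratio near 1 if you were equally likely to see them on both sides. So is the change in monitoring big enough to matter? These dips are symptomless, which means they enter your data only when a blood sample happens to land on one. Take a dip lasting three days. Monthly sampling catches it roughly one time in ten, while sampling every three or four days catches it roughly eight or nine times in ten. That is about an eightfold difference in detection, beginning exactly at the prescription date.

I wouldn't predict precisely eight, because longer dips, short courses and counting only first events can all pull the figure down. Still, many children will have had an unnoticed dip before treatment and their first recorded one afterwards.

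Would the permutations rescue it? They estimate the imbalance expected from calendar trends in prescriptions and outcomes. Shuffling dates breaks the link between each child's start date and that child's extra testing, so this bias stays in the adjusted ratio. Dropping the first week doesn't remove it either, since frequent testing continues beyond that.

I'd make the opportunities for detection equal. Thin the results after treatment to one a month, choosing by date without looking at the values and matching the earlier schedule, then identify each child's first low result again and rerun everything. Comparing the proportion of scheduled tests that are low before and after, allowing for repeated tests within children, would be a useful companion. Under your assumptions, that proportion should be unchanged and the large excess should disappear on thinning. As planned, the analysis would give you a false safety signal.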